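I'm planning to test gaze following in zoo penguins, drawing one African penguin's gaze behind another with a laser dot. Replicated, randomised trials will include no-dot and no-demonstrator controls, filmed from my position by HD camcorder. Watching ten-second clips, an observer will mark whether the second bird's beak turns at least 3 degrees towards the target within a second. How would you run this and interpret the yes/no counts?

Let's start with what produces a yes: a small shift of the beak's image. With the tip roughly 10 cm from the pivot, 3 degrees is about 5 mm, perhaps a few pixels at enclosure distance. From one frontal camera, a nod, head tilt or body sway can give the same shift.

Now we imagine no gaze following at all. Alert penguins routinely move their heads by far more than 3 degrees, and with the target behind them, a turn either way can count as towards it. We would collect many yeses in every condition. The controls reveal that background, but cannot recover a response buried in it.

Could the scorer matter? For large turns we would expect little disagreement, but at 3 degrees judgement could decide many calls. A second scorer would not supply the missing geometry.

So we shouldn't interpret these counts as planned: similar rates would not exclude gaze following, and a small excess could reflect restlessness. We would add an overhead camera, measure spontaneous movement in pilot clips, and fix a threshold above it, perhaps 45 degrees within a few seconds of the demonstrator's look. With targets on either side, target-directed turns exceeding both controls would support gaze following.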